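Cells react to routine laboratory procedures, and the reaction can pass for one of their natural properties. Primary vascular cells seem inherently bad at expressing plasmids, for instance, and extra DNA helps only erratically. They probably sense the DNA as foreign and suppress its expression, since temporarily inhibiting their innate immune signalling improves the yield.

The error can also run upward. Delivering reporter genes to cotton with Agrobacterium induces wound-responsive genes, especially when the surfactant Silwet is added. A promoter that answers to injury may then seem more active than it is in an untouched plant.

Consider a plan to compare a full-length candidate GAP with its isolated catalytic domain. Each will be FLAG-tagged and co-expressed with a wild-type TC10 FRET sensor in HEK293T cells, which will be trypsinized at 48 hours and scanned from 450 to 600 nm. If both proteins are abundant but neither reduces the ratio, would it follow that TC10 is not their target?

Harvesting stands where DNA delivery stood above, and the apparent natural property is TC10's indifference to the GAP. As it happens, this sensor's response runs downward: nearly saturated in attached cells, it reaches baseline through trypsinization alone. Even an excellent GAP would leave the ratio unchanged, so the conclusion would not follow.

Detached cells are suited to screening GEFs, which raise the signal. Test both GAP constructs in cells still attached to a coated, directly readable plate, over at least three transfections. Include active and inactive sensor mutants, and trust a negative only if sensor alone approaches the active one and p190RhoGAP lowers it.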